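Someone testing crop sprays would assume that a droplet's diameter in flight tells you how much liquid it holds, and would divide its spread on the leaf by that. But pipetted surfactant droplets can carry bubbles. The starting diameter swells, and a good spreader scores badly.

A physiologist who blocks one ureter in a mouse might similarly trust the opposite kidney as a control. Its mitochondria can suffer too, possibly from extra workload, so the injury looks small. In both cases, the intervention has reached the yardstick.

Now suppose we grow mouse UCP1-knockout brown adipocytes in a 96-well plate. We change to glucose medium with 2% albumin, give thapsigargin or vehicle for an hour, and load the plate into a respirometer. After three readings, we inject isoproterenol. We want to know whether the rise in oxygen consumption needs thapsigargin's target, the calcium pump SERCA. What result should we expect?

Those three readings are our yardstick, and they come from cells already treated. Like the opposite kidney, they only seem untouched. If they swell, as the droplet does, the score falls with no loss of performance.

As it happens, thapsigargin can raise resting respiration in these cells while leaving the peak alone. So expect a smaller step, and a temptation to conclude that SERCA is needed. With invented numbers, controls go from 80 to 280 and treated wells from 130 to 280. That's 25% inhibition with identical peaks.

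Move the pretreatment inside the run. Read untreated cells, inject 5 μM thapsigargin or vehicle, read for an hour, then give 100 nM isoproterenol. Infer dependence only if the climb from the pre-drug level to the peak shrinks in cells that remain healthy.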